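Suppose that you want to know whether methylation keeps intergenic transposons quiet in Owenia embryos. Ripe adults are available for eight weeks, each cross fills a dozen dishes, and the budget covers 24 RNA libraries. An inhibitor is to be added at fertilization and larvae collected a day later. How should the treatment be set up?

The design depends on a class of drugs characterized mainly in other animals. Such tools often change in strength and toxicity when moved between species. A familiar choice could therefore destroy these embryos, while replication planned around a mammalian-sized effect could miss a real transposon response.

Among the cytidine analogs, decitabine prevents Owenia from cleaving, and 5-azacytidine deranges development without detectably demethylating. Zebularine is usable, but expect a loss of only about 4% at 50 µM.

Begin by comparing 10 to 100 µM zebularine with 5 µM GSK-3484862, which succeeds in sea anemones and awaits testing in annelids. Measure methylation directly in at least three crosses against solvent-treated siblings, and keep the lowest consistently effective dose that spares the body plan. For 80% power, allow roughly 8(s/d)² + 2 crosses, where d is the loss and s the standard deviation of paired differences. If the two are equal, plan on ten crosses to confirm the methylation loss; power to detect a transposon response depends separately on that response's size and variability.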